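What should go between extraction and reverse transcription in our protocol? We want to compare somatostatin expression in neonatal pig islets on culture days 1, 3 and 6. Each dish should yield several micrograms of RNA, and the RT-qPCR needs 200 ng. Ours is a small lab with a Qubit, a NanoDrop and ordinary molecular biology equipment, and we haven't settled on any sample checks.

Scarcity, the common anxiety with islets, won't trouble you with micrograms available. The harder matter is that your groups differ in time since isolation, while your handiest instruments never measure molecular length. A bulk signal can survive when molecules are cut, so a damaged group may appear sound and simply seem to express less.

That group would be day 1, when leftover acinar cells are probably still supplying RNase. You could end up reporting a somatostatin increase that never occurred.

Treat RNA from days 0 and 1 as degraded unless proved intact, since it averages only 2 to 3 on the ten-point RIN integrity scale. Don't adopt Qubit IQ as that proof without validating it against electrophoresis, as limited evidence shows it can pass RNA that hardly amplifies. Borrow a TapeStation if possible. Otherwise, run every sample on a denaturing gel and require sharp 28S and 18S bands without smearing. If day 1 consistently smears, compare only days 3 and 6.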